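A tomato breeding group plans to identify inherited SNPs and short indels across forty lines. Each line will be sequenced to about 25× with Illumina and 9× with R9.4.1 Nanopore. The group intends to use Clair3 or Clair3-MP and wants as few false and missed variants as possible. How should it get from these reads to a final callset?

The telling detail is that the long reads are shallow and noisy, while the short reads are already adequate. At a heterozygous site, each allele receives about twelve accurate Illumina reads but only four or five Nanopore reads. An ideal caller could discount unhelpful evidence, but a trained pipeline need not do so. In human genomes near these depths, Clair3-MP has two to three times the error of Illumina-only Clair3. Outcomes differ between labs, and in tomato this is a risk to measure.

Calling produces true positives (TP), false positives (FP) and misses (FN). Since F1 = 2TP/(2TP + FP + FN), the error is E = 1 − F1 = (FP + FN)/(2TP + FP + FN). Combining therefore helps only when R = E(joint)/E(best single platform) is below one.

Take one chromosome from an independently genotyped truth line excluded from training, matching the planned chemistry and depths. Call each platform with its best caller, then both together. Calculate R separately for SNPs and indels, overall and in the breeding intervals, resampling if it is near one. Use Illumina alone unless R favours combining.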